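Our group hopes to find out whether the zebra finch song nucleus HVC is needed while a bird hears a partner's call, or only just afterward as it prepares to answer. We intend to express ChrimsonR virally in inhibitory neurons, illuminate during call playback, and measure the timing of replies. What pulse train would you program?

Use the lowest rate that fully silences HVC and lets it resume firing promptly. In mouse secondary motor cortex, a mere 10 Hz (2 ms, 2 mW) is enough, and higher rates keep cells suppressed after the light stops. Similar carryover in a finch could make impaired preparation look like impaired listening.

That number is not established for birds, and even the mouse lateral superior colliculus needs 20 Hz. Record from awake finches at 5, 10, 20 and 40 Hz, omit light-activated cells, and pick your rate by comparing firing during and after trains with unlit trials.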